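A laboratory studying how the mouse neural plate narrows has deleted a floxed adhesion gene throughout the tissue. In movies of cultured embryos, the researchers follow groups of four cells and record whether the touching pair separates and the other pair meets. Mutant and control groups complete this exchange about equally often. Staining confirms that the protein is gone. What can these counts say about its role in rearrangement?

Each recorded exchange is the outcome of a competition among junctions. The old contact must shrink, the new one must grow, and the contacts with surrounding cells must adjust.

As a simple illustration, write the drive toward exchange as D = F + (N − O). Here N is the protein's adhesive contribution favoring the new arrangement, O is its contribution favoring the old one, and F covers everything else. Both N and O include contacts at the group's outer boundary.

If N and O are similar in normal tissue, D is close to F. Deleting the gene everywhere sets both to zero, and D is again F. No number of embryos will separate those cases. Deleting it from particular cells, however, can reduce N while sparing O, which may stall the exchange. Loss at another position may do nothing. The experiment must therefore create differences between neighbors and keep track of where they lie.

1. Induce small clones of the same deletion with sparse Cre activity and a reporter, and confirm that marked cells lack the protein.
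2. Record the genotype and position of all four cells and every surrounding neighbor.
3. Separate groups by whether mutant cells lose contact, gain contact or surround the quartet, and by whether one or both of each pair are mutant. Pooling would dilute a sensitive class with unaffected ones.
4. Allow time for wild-type exchanges to finish, then score each group as old junction retained, four-way vertex, completed or abnormally sorted.
5. For each class, calculate defective groups divided by groups scored. Compare this with fully wild-type groups in the same embryos and with uniform mutants.
6. Check whether sensitive positions match the protein's localization and mosaics of any binding partner.

Excess failure in mixed groups suggests sensitivity to an imposed imbalance, without proving that a natural one drives exchange. The balance model is inferred from limited work in the fly eye, so these mosaics also test whether it applies here. Normal results across well-sampled classes would support a stronger negative conclusion.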